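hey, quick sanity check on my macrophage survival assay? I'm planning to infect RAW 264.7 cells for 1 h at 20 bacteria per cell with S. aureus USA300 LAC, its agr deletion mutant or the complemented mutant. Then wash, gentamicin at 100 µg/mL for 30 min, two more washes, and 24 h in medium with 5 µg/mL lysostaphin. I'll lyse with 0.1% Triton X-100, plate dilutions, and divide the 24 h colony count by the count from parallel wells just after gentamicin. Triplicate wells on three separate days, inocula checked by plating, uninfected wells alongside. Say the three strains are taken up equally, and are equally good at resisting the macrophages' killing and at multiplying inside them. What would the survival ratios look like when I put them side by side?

They probably won't match. I'd expect the agr mutant to give the highest ratio, with LAC and the complemented strain lower, even though all three cope equally well inside the cells.

Your 24 h count only includes bacteria that are still sheltered in an intact, attached macrophage. LAC has a very active agr system, which drives the cytolytic toxins that help it kill the host cell from within. Once that cell's membrane fails, lysostaphin reaches the bacteria and kills them, and any cells that detach are lost when you remove the medium. The mutant is much less cytotoxic, so more of its host cells stay intact and keep their bacteria countable. Complementation should restore the cell killing and bring the ratio back down.

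Could that loss be too small to matter? Over a couple of hours it might be, but 24 h after infection at 20 bacteria per cell, substantial macrophage death is likely with LAC. Dividing by the early count won't correct for it, because most of the damage comes later, and uninfected wells won't reveal it. I can't predict the size of the gap, but it could easily be misread as better intracellular survival without agr.

Measure LDH release and count the remaining viable macrophages for each strain, and add earlier points, say 2, 4 and 8 h. Compare survival over the period when the monolayers are still equally intact, lowering the inoculum if necessary.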